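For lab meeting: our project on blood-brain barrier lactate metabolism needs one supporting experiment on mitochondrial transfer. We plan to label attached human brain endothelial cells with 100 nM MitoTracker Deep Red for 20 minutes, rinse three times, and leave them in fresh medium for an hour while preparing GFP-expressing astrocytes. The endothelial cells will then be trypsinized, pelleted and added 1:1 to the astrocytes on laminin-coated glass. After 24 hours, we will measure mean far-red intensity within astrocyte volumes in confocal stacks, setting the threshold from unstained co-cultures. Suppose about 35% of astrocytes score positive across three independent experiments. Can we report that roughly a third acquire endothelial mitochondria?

What we measure is far-red dye inside astrocytes, so we need to work out how it could get there. GFP contributes essentially nothing to that channel, and the unstained co-cultures account for autofluorescence. Endothelial cells lying against astrocytes could blur into their volumes, although confocal sectioning limits that error.

The harder problem is whether the dye stays with the mitochondria we labeled. MitoTracker Deep Red is a membrane-permeant cation that accumulates according to membrane potential. Some reacts with protein thiols, but the remainder can leave and stain any polarized mitochondria nearby. Three rinses, an hour in fresh medium and pelleting remove extracellular dye, yet they do not empty the intracellular reservoir. Trypsinization and centrifugation may also stress or damage donors, encouraging release. We then place that reservoir beside an equal number of astrocytes for 24 hours, giving their own mitochondria ample time to concentrate whatever escapes.

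Our threshold cannot account for this, because unstained co-cultures contain no dye to leak. Even convincing mitochondrial shapes would fit either explanation, and leakage would reproduce across three experiments as readily as transfer. A negative conditioned-medium control would not settle it either, since dye exchange can be much more efficient where cells touch. The 35% could therefore arise with substantial organelle transfer or with none.

We need a label that cannot diffuse across membranes, such as a mitochondrially targeted fluorescent protein expressed only by the endothelial cells. We could then score discrete donor-labeled objects fully enclosed within the GFP volume, which would also be less vulnerable to neighboring cells than mean intensity is.

The risk that we are counting dye transfer is too high to report that a third of astrocytes acquire mitochondria. We should repeat the experiment with donors expressing a red mitochondrial protein and base the claim on that result.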